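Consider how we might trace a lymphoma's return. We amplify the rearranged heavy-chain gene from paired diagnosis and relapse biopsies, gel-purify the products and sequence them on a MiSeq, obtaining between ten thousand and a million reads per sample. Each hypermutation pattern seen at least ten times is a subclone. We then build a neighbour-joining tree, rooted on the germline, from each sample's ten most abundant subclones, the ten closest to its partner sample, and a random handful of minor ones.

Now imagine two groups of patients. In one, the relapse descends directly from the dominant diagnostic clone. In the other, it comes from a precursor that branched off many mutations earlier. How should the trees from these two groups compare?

Your ten-read threshold is only 0.001% of a million reads, so polymerase and sequencing errors, plus formalin damage if the biopsies were fixed, will create false subclones. These mostly sit one or two changes from an abundant sequence. They add twigs but cannot bridge a split of many mutations.

The shared gel tank and flow cell can also move molecules or reads between samples. Even roughly 0.01% transfer could pass your threshold in a deep sample, and choosing the sequences closest to the partner would pick them out. That could put a few wrongly labelled tips in the opposite cluster, but it would not move the abundant clones. Use separate gels and unique dual indexes, and don't treat a rare exact match as proof of ancestry.

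The two groups should therefore look clearly different. With direct descent, expect a long shared trunk from the germline, with relapse sequences nested within or right beside the dominant diagnostic cluster, carrying its mutations and perhaps a few more. With an early precursor, expect a fork nearer the root and two well-separated clusters, each with its own mutations, so the relapse lacks many found in the dominant diagnostic clone. Classify patients by where the abundant subclones fall.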